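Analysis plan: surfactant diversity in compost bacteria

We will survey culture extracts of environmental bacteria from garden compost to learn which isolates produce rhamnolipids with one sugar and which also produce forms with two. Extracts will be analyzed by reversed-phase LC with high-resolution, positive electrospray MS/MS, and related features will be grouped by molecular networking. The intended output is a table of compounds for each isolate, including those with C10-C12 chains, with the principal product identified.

Annotation will depend on retention time. Weak di-rhamnolipid ions from an Arctic *Pseudomonas* appear in networks and coelute with same-chain mono-rhamnolipids, although the purified material shows only mono-rhamnolipid by NMR. Formation in the source is the likely cause, but unresolved real traces remain possible. Masses, sugar losses and network membership therefore cannot settle an assignment, and automatically making the heavier ion the parent could delete the principal product.

Whether compost isolates behave similarly is unsettled, so we will begin by running mixed standards on a gradient that resolves them, matching the extracts' mono-rhamnolipid loading. A small m/z 673.377 signal under the resolved 527.319 peak will indicate that our instrument generates the heavier ion.

We will then overlay every same-chain pair differing by 146.058 Da, including the C10-C12 sodium adducts at 555.350 and 701.408. Ambiguous principal peaks will be purified for NMR, where a mono-rhamnolipid gives one anomeric signal (proton near 4.6–4.8 ppm, carbon near 99–100 ppm).

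Di-rhamnolipids eluting separately at a standard's retention time will be counted. For weak signals confined to their partner's peak, we will tabulate the mono-rhamnolipid and record the heavier feature as a suspected artifact.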